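Harvesting a drop of culture gel is supposed to collect the organoids, tiny tissue-like growths, that a tumour sample has produced. I read that with pheochromocytoma they develop outside the drop, from cells that wander off. Taking only the gel leaves the wanted material behind.

Sterile filtration is supposed to make enzyme-killed bacteria safe to test on immune cells. It can also abolish their inflammatory effect, possibly by catching clumps of active debris. What strikes me is that both routines yield a convincing negative by excluding the thing of interest.

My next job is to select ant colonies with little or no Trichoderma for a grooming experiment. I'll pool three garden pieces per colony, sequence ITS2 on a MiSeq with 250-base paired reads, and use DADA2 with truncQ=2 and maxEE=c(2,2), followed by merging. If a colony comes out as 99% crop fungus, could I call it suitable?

That percentage would have only accepted reads as its denominator. Where one kind of thing is preferentially excluded, the others expand to fill the total. My merged reads correspond to the harvested gel or the filtrate, and Trichoderma may be in what I left behind, because its forward-read quality can give way at roughly base 125. I could end up assigning a mouldy colony to my clean group.

So 99% wouldn't be enough, since ordinary filtering and merging can delete even the dominant genus. Unlike the immunologist, I can't simply use unfiltered material, as the faulty ends would still block merging. I'll trim them off first, running Trimmomatic with SLIDINGWINDOW:5:20 on all primer-free pairs. Then I'll filter with truncLen=0 and minLen=50, learn errors, denoise and merge. I'll select colonies from that table, after checking each one's merged count against its raw count.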